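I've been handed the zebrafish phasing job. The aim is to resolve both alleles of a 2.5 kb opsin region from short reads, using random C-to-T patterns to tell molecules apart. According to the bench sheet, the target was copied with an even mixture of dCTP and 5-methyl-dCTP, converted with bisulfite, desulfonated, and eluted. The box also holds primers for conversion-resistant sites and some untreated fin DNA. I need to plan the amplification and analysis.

My first decision is which nucleotides to use. I remember that templates of about 10 kb converted with TET2 and APOBEC can fail in an ordinary PCR, and that adding 5-methyl-dCTP at that stage can rescue them. This sheet says bisulfite, though, and the target is only 2.5 kb. No need for the additive has been shown for bisulfite-treated DNA. I am also well within the roughly 5 kb limit that bisulfite damage imposes. I'll go ahead with standard dNTPs.

The templates contain uracil, so I need a polymerase that can read it. My 50 µl reaction will hold that enzyme, the eluted DNA, 1× buffer, about 2 mM magnesium in total, both primers at 0.3 µM, and all four normal nucleotides at 200 µM each. I'll set up a water blank too.

Unless the enzyme's instructions say otherwise, I'll begin with two minutes at 94 °C. Cycles will consist of 15 seconds at 94 °C, 30 seconds at a suitable annealing temperature, and about three minutes at 68 °C. I'll pull samples at 15, 20, 25 and 30 cycles and adopt the earliest that gives a usable 2.5 kb band. If it is faint, I'll look first at how much intact template survived the bisulfite.

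Then I'll fragment the product and make a sequencing library, along with one for the same region from the untreated fin DNA. Counting distinct patterns will tell me how many templates I captured, and I want each covered at least 100-fold. About 40–60% of cytosines should read as converted.

Once the molecules are assembled, I'll restore their original bases from the untreated data and drop any that jump between haplotypes, since those are likely chimeras. A consensus of ten or more templates for each allele should remove the scattered copying errors.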